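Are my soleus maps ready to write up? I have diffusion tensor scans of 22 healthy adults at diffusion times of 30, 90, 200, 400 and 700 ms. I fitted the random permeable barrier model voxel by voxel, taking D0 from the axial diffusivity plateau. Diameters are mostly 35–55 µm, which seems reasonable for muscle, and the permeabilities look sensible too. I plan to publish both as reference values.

Not yet, because even randomly chosen parameters give diameters of mostly 25–100 µm. Your D0 is probably too high, pushing diameter down and permeability up. Average radial diffusivity across each soleus and fit D0, τ and ζ freely. Find your cohort's ratio of fitted D0 to mean axial diffusivity above 50 ms, probably near 0.9. Then redo the maps with D0 fixed at that ratio times each person's axial mean, holding τ around the regional estimates, typically 350–750 ms. Use the diameters comparatively, and drop the permeability reference values, which would mainly restate D0 and your τ limits.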